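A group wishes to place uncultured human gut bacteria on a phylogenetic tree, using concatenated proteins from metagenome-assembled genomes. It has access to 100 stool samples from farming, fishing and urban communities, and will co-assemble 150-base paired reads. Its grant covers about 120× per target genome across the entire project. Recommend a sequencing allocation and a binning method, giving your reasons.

Model answer: With total effort capped, sample number and information per sample pull against each other. More samples offer more contrasts, but near zero, random counting error overwhelms methods built for smoothly varying values.

Sequencing all 100 gives 1.2× each. Gaussian clustering of log coverage, as in CONCOCT, may then join contigs from different organisms. Their concatenated proteins could produce a misplaced branch, mistaken for a new lineage.

Coverage-based binners can lose accuracy under such dilution, so they should receive roughly 10–20 contrasting samples at 6–12×, with coverage calculated separately for each. Keeping all 100 calls for a multinomial mixture fitted to untransformed counts, which benefits from numerous samples but only partly resolves strains. Since the penalty is not found consistently across laboratories, the group should simulate both options at 120× and compare adjusted Rand indices before committing.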